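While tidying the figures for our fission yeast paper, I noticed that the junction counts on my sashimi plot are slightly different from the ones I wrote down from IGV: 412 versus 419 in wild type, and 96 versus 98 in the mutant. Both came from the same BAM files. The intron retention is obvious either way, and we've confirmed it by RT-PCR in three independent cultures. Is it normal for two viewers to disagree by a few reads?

Yes, that's normal, and nothing here suggests a problem. The counts differ by about 2% in both strains, in the same direction, which is what you'd expect from slightly different counting rules. Viewers vary in how they treat duplicates, secondary alignments, mapping quality and the minimum overhang on either side of a junction. The ratio between wild type and mutant is about 4.3 either way, and your RT-PCR in three independent cultures confirms the retention separately.

For the paper, take all the junction counts from one tool with the same settings for both strains. I'd keep the numbers printed on the sashimi plot, so that the figure and text match, and give the program, version and any filters in the methods. There's no need to reconcile them with your IGV notes or mention the difference.

State in the legend that the numbers on the arcs are raw junction-spanning reads, and whether each track shows one replicate or pooled samples. If you quote the size of the effect, use percent intron retention for each replicate, since raw counts also depend on expression and sequencing depth.

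Save the plotting command or session alongside the figure so that you can regenerate it at revision, and carry on with the tidying.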